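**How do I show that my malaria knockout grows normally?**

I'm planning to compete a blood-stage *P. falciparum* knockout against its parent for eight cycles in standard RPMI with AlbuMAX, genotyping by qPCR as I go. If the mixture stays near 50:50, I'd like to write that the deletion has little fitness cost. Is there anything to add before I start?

Run the same competition in 10% human serum alongside your AlbuMAX wells. The supplement can change a cost enormously: a knockout can look almost neutral in AlbuMAX while losing nearly half its ratio to the parent each cycle in serum. You can't tell whether yours does from AlbuMAX alone.

Adapt each line to each medium, mix synchronized rings 1:1 in duplicate, and measure the knockout fraction, p, at mixing and every other cycle. Plot ln[p/(1−p)] against cycles and take minus the slope as the cost. Write "little cost in either medium" if both values are small, and otherwise give each separately.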